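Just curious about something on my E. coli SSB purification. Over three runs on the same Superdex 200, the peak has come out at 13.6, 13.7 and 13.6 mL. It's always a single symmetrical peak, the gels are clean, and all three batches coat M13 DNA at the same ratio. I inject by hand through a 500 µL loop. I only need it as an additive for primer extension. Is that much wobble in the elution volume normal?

Yes, that's completely normal. Assuming it's the usual 24 mL column, a spread of 0.1 mL is less than half a percent of the bed volume, and three runs agreeing that closely is good reproducibility.

Hand injection can easily account for it. Elution volume is normally counted from the start of the injection, so the peak position moves by about half of any change in sample volume. Loading 500 µL one day and 300 µL the next would give you about 0.1 mL on its own. Small differences in temperature, buffer or bed settling can also contribute, and because you're reading to one decimal place, the real gap could be smaller still. For comparison, if the SSB tetramer had fallen apart into dimers or monomers, you'd expect a shift of a millilitre or more.

Your other results matter more than the exact position anyway. A single symmetrical peak and clean gels tell you the preps are uniform, and the matching M13 titrations show that they have the same binding activity. That's plenty for a primer extension additive, and I'd treat the three batches as interchangeable without any further characterization.

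Go ahead and use it, starting at about the ratio that just coats your template. If you change the amount of template, scale the SSB with the total nucleotides of single-stranded DNA, and anneal the primer before adding the protein so that it doesn't get in the way. Small aliquots kept at −80 °C will let you work from the same stock for a long time.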